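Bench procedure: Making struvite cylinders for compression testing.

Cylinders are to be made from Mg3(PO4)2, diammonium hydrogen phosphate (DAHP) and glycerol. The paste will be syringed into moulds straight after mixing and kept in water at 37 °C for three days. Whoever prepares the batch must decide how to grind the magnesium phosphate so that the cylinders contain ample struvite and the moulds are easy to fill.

Most people would grind everything finer, but 3.5 µm powder largely replaces struvite with dittmarite and leaves no less unreacted material.

1. Mix 6 g of 13 µm Mg3(PO4)2, 1.5 g of DAHP and 3.2 g of glycerol, because coarse powder gives about ten times more struvite.
2. If injection is difficult, remake it with 4.5 g coarse and 1.5 g fine, trading some struvite for about two thirds less force.
3. Use that blend fresh, since a month's storage cancels its advantage.

Stay with coarse powder alone whenever it injects acceptably.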